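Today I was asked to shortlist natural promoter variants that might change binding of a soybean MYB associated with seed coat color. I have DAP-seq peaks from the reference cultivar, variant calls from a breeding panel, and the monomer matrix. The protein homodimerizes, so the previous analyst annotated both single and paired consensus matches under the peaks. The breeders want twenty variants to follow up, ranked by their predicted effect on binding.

My ranking depends on that annotation being complete. In a dimer with a gap of about 0–1 bp, one half can look nothing like the monomer motif. I would mistake that site for a lone monomer and score damaging variants in its other half as harmless, possibly across the commonest class of dimer sites.

Before ranking, I need matrices learned over whole sites with both halves free. I will ask for long-insert SELEX on full-length protein and build them from enriched seeds plus their single-mismatch neighbors. Failing that, I can look for words at fixed offsets from oriented monomer matches, an untested route that needs held-out peaks.

I will require enrichment over shuffled peaks at p = 0.00001 and a severalfold loss of hits when I change the altered half's informative bases. I will also look for improved precision–recall on bound versus unbound windows and confirm dimer binding by gel shift beside a single-site probe. Drastic cases are thinly documented, so I cannot assume this MYB has one.

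Then I can rank variants by the score difference between alleles, using conventional and validated altered matrices.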